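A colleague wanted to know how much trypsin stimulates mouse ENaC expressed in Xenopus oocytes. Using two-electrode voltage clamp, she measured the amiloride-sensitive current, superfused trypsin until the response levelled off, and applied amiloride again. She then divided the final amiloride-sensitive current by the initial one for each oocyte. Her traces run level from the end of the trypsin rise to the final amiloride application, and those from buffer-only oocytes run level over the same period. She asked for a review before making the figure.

Her ratio is the right analysis for these recordings.

A plateau reading becomes misleading when the answer depends on how long the experimenter waits. That happens in microdissected mouse tubules, where the trypsin response peaks within a few minutes and then falls, and where currents in the late connecting tubule and early collecting duct also grow without treatment. Such recordings need a fixed early reading and subtraction of the mean ratio from time-matched mock cells.

Her traces show neither behavior. The stimulated current holds its level, so a later reading loses nothing. The buffer-only current also holds, so there is no spontaneous gain to mistake for activation. Imposing the three-minute reading used for tubules could even cut off a response that was still developing.

She should go ahead. For each oocyte, she should subtract the current in amiloride from the unblocked current, both before trypsin and at the plateau, and divide the second difference by the first. The figure should show the individual ratios, the absolute currents, and the buffer-only group.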